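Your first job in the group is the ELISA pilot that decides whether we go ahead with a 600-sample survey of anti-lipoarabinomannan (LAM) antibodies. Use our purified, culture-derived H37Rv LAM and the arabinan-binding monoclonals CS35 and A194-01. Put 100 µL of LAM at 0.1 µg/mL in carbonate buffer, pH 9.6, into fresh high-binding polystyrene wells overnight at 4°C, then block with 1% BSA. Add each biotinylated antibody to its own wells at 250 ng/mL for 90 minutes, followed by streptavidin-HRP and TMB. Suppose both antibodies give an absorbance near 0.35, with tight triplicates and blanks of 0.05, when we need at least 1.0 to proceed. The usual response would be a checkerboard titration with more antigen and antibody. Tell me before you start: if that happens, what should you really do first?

Tight triplicates and blanks of 0.05 would indicate a reproducible signal with room to grow. The issue is whether more reagent would raise it.

More coating antigen supplies more epitopes until the surface fills, after which loosely held material can wash away and take antibody with it. These wells receive only 10 ng of LAM, from a solution ten to a hundred times more dilute than typical coatings of 1 to 10 µg/mL, so crowding is implausible. Poor adsorption could defeat a titration if the antigen were a free polysaccharide, but purified culture-derived LAM normally retains the lipid anchor that helps it bind polystyrene. Alkali can remove those acyl chains, although pH 9.6 at 4°C is far milder than ordinary deacylation conditions. Neither concern justifies changing the plate or buffer first.

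More antibody increases occupancy until binding saturates and only background rises. At 250 ng/mL, an IgG is about 1.7 nM, which need not saturate a carbohydrate epitope, and the blanks show no sign of excess. Heavy biotinylation can damage binding, but similar weakness in two different antibodies points more simply to something shared. Weak streptavidin-HRP or TMB would be shared, yet nothing stated implicates either, whereas the coating is known to be light.

The usual response is therefore very likely the right one. The first step should be the checkerboard, with LAM at 0, 0.1, 0.3, 1, 3 and 10 µg/mL against each antibody at 125, 250, 500 and 1,000 ng/mL, keeping detection unchanged. Most of the gain will probably come from the antigen, and the condition to carry forward is the lowest coating that comfortably exceeds 1.0 with low blanks.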